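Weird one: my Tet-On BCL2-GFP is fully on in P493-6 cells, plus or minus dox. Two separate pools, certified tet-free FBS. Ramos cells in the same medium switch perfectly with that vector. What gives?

P493-6 cells already contain a Tet-Off system, which controls their MYC transgene, and that is almost certainly your explanation. Their tTA binds the same tet operators that your vector uses. Without dox, tTA drives BCL2-GFP, and with dox, tTA lets go and your rtTA takes over. Ramos has no tTA, so it switches normally.

To confirm it quickly, treat a pool with 0.1 µg/mL tetracycline for three to four days. That inhibits tTA but activates most rtTA versions poorly, so both MYC and your transgene should fall. Measure the GFP transcript by qPCR, since the protein can linger. A more decisive test is a TRE reporter with no rtTA in parental P493-6, which should be on without dox and off with it.

More pools or different serum won't help. Dox also shuts off MYC and arrests these cells, so any plus or minus dox comparison you already have is largely a MYC experiment. You have three good ways forward.

1. If you need inducible BCL2, I'd move it to a cumate-controlled vector, which leaves tetracycline free to control MYC independently. Start around 30 µg/mL cumate, titrate, and allow two to three days for induction.
2. If you only need cells with and without extra BCL2, use constitutive BCL2-GFP and a matched GFP-only pool. This is the quickest route, and it suits asking whether BCL2 protects cells in high and low MYC states.
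3. If you need control within hours, use a constitutive promoter with a Shield-1-stabilized destabilizing domain or a dTAG degron. Put the tags on the N terminus, because BCL2's C-terminal tail anchors it in membranes, and check for residual protein in the off state.

Avoid estrogen receptor fusions and tamoxifen switches, because P493-6 also carries an EBNA2-estrogen receptor fusion that those ligands can affect. If you must keep your current vector, stay with Ramos or another B cell line without tTA.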